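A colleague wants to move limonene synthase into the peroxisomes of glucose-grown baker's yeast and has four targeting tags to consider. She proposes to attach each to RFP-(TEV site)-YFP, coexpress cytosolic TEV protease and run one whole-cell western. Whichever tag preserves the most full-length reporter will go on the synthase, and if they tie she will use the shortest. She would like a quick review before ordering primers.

RFP's location records whether import beat cleavage, since RFP cut off early stays cytosolic and imported RFP stays inside. Bands can apparently tie for tags that imaging clearly separates, although this has been seen only by eye, with one reporter.

She should titrate the protease and rank tags by confocal peroxisomal-to-cytosolic RFP brightness, using the western only if it distinguishes known fast and slow controls. The synthase should get the top-ranked tag, once that tag also lowers pigment in a protease-free test using moderately expressed, tagged VioE with cytosolic VioA and VioB.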